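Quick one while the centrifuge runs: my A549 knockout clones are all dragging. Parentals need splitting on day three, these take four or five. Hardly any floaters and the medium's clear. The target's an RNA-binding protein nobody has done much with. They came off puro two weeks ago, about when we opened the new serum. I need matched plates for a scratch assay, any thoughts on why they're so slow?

My best bet is a real knockout phenotype, since all the clones share it and many RNA-binding proteins support growth. Few floaters suggests slower cycling, and puro should have worn off by now. The catch is that cloning itself can give slower lines, so the fair comparison is non-targeting clones made alongside them. Serum is mainly a suspect if the parentals are still on the old lot.

Seed parentals, control clones and knockouts at 20,000 per well in 12-well plates, in both sera if you have them, and count daily for four days. Recovery in old serum means switching lots, while equally slow control clones point to cloning. If only the knockouts lag, confirm by re-expressing the protein. Without control clones, try siRNA in parentals. Run a mycoplasma PCR too, as clear medium doesn't exclude it.

For the scratch, seed the knockouts at 1.25, 1.5 and 2 times the parental number and use wells that reach confluence together. Slower division will masquerade as poor migration, so run every line in 0.5 to 1% serum and image over 24 hours. If they still divide appreciably, pretreat with 10 µg/mL mitomycin C for two hours, after checking that the knockouts tolerate it.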